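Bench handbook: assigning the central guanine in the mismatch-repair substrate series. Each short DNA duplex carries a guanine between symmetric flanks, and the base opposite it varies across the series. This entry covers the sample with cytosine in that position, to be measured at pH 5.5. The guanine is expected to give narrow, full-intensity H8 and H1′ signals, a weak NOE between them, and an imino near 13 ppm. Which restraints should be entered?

1. Identify the partner base. Symmetrically flanked G–G mismatches can give broadened peaks that make weak NOEs misleading, but this guanine faces cytosine and forms an ordinary Watson–Crick pair.
2. Read the weak H1′–H8 NOE as anti. With narrow signals at full intensity, no strong cross peak is being lost to broadening.
3. Assign the imino through its usual NOEs to the cytosine amino protons, since these identify the pair.
4. Enter the standard anti torsion and G–C hydrogen-bond restraints, and continue with the rest of the duplex.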